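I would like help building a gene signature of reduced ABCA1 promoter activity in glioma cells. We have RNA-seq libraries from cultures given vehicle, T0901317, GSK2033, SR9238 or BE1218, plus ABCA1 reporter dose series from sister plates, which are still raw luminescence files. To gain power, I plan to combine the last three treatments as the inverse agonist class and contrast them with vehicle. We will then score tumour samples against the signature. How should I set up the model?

Analyse the reporter files first, because the signature depends on which samples enter that class. BE1218 shares a label and scaffold with GSK2033 and SR9238, yet it can push an astrocytoma ABCA1 reporter in the opposite direction. Pooling an activator with suppressors could cancel real LXR responses and leave a signature dominated by shared side effects. Its behaviour is not firmly established, so use your own data.

1. At each dose, compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and retain negative values.
2. Read off the score at the dose used for sequencing. Admit a compound to the suppressed class only if it lies below zero beyond replicate error.
3. Check that ABCA1 transcript counts agree and that the cultures were viable.
4. Fit a separate coefficient for each compound, then average only the confirmed suppressors in your contrast. If BE1218 is positive but short of T0901317, keep it as an intermediate inducer. SRC1 recruitment to LXRβ would corroborate that assignment.

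Before calling the signature LXR-specific, remember that GSK2033 reportedly also activates PXR, FXR and RXR.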